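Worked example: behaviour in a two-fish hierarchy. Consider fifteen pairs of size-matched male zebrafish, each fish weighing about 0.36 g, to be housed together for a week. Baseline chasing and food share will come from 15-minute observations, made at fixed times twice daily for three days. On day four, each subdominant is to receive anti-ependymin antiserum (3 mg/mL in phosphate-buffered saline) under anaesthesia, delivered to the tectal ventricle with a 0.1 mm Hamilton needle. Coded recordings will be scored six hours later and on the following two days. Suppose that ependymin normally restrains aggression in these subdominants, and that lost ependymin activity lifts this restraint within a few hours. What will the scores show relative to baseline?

The first thing to settle is whether the antibody can reach its target in time. Ependymin is a secreted protein found in the cerebrospinal and extracellular fluid of the fish brain, so a ventricular injection puts antibody directly into the right compartment. It need not enter cells or cross the blood-brain barrier, and spreading over a few hundred micrometres within hours is plausible. Ependymin is abundant, so neutralisation may be partial, but that would reduce the effect without reversing it.

The procedure could also alter behaviour by itself. Zebrafish normally recover from brief anaesthesia within minutes, and acute handling stress should largely subside by six hours. A 0.1 mm needle is workable provided you keep the volume to a fraction of a microlitre. Any lingering effect would more likely depress chasing and feeding, and it would have to be substantial and prolonged to hide the response across all three days. Subdominants given matched non-immune serum would let you separate the antibody's effect from those of injection and serum proteins.

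On your premise, expect the subdominants to chase more than at baseline by the six-hour observation. Their food share will probably rise too, at the dominants' expense, although that depends on the extra aggression actually winning food. The increase may persist over the next two days, probably fading as antibody clears and ependymin is replaced. Neither its exact duration nor a full reversal of rank follows from the premise.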